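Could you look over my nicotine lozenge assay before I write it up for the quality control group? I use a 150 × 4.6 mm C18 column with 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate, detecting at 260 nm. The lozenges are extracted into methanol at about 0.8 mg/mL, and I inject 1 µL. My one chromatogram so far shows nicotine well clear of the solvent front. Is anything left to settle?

Yes, settle the salt level and sample solvent. Your retention depends on a dilute chaotropic anion, hexafluorophosphate. Under those conditions, even 1 µL of methanolic sample, below 0.1% of the void volume, can give distorted peaks that change between injections. One well-retained peak cannot rule that out.

1. Raise the salt to 20 mM in the aqueous component. If nicotine then elutes too late, add acetonitrile or warm the column.
2. Prepare standards and final sample solutions in mobile phase where possible, checking recovery if you change the extraction.
3. If you must keep both 5 mM salt and methanol, reduce the injection to 0.5 µL.
4. Overlay about six injections of your strongest sample in its final solvent and volume. Inspect shoulders, widths and tailing along with areas.
5. If shapes vary, compare methanol with mobile phase at equal load. Then vary volume at constant mass to distinguish solvent effects from overload.

The evidence for these settings is narrow, and the minimum safe salt level is unknown, so put the overlay in your written procedure.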